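What does a heart map share with a test tube of DNA repair proteins? Some regions of the atrium give healthy electrical signals at a leisurely paced beat, then lose voltage and conduct sluggishly when driven fast. Mapping at the slow rate alone misses them.

Similarly, a repair protein crippled in living cells can perform well in a standard purified reaction. Its weakness shows when the salt is raised modestly, possibly because fragile protein contacts then give way. Each property becomes visible only under load.

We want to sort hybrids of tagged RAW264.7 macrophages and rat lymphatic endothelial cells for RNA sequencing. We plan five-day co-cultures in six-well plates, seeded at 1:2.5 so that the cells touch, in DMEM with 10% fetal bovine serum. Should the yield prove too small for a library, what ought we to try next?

This plan also applies no load, so anything that depends on one will be scarce.

| System | Easy setting | Hidden property | Challenge |
|---|---|---|---|
| Heart | Slow pacing | Low voltage | Fast pacing |
| Repair | Ordinary salt | Mutant defect | Higher salt |
| Co-culture | Ample serum | Fusion | Serum withdrawal |

A poor harvest could thus end a feasible project. The last row is an empirical fact with an unproven mechanism: serum-rich cultures yield under 2% double-positives among endothelial-labelled cells, against around 30% without serum.

Change the medium before adding plates. Attach overnight in 5% serum, wash three times, and allow five days in low-glucose DMEM plus 1% BSA, free of serum and growth factors. Macrophages that swallow dying neighbours will also enter your sorting gate, so inspect a sorted sample for evenly mixed labels and multiple intact nuclei before sequencing.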